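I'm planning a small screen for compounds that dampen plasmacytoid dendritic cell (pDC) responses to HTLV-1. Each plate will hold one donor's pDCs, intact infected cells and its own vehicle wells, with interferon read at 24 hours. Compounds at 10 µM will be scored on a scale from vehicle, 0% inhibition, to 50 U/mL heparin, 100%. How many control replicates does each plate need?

Donor variation is the usual concern, but you already score every compound against the same donor's cells. What matters more is that one end of your scale assumes a soluble competitor will work on virus lodged in a cell's surface coat.

Such a coat probably keeps competitors away from the particles inside. A long molecule that binds at many points may also link the coat to a neighbouring cell, encouraging the encounter it was supposed to prevent.

Your infected cells carry that coat, and heparin is such a molecule. If your "100%" wells exceed vehicle, the scale inverts: real inhibitors score negative and stimulants become hits, however many replicates you run.

Expect that inversion. On limited evidence, this dose of heparin raises both pDC contacts and interferon with intact HTLV-1-infected cells, while transmission shows no detectable change. Replace it with the envelope's receptor-binding domain, which does inhibit in co-culture, and express results as a percentage of vehicle. Run a pilot plate with perhaps six wells of each control, and let their separation and scatter set your replicate number. For hits, measure conjugates at 4–5 hours and transmission to reporter T cells separately, since an interferon score cannot stand in for either.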